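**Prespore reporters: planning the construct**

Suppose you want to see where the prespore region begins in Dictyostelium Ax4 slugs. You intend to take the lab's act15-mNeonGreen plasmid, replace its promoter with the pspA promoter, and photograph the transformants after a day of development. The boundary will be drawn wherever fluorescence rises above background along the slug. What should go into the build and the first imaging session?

Replace the mNeonGreen with Achilles when you replace the promoter. In Ax4, unfused mNeonGreen from a plasmid works during growth but can remain visible in very few slug cells. A dark region could then be mistaken for one where pspA is off. Achilles stays bright in slugs under promoters with which mNeonGreen fades. Not every lab sees the same loss, so test any mNeonGreen version you already own before discarding it.

1. Build pspA-Achilles. Because a prespore promoter is essentially off during growth, also prepare act15-Achilles as a control that can be seen at both stages.
2. Electroporate Ax4 with 1 μg of each plasmid separately, and grow under selection in HL5 at 22°C. Keep an untransformed culture too.
3. Wash in phosphate buffer (12 mM KH2PO4, 8 mM Na2HPO4, pH 6.5). Resuspend at 2 × 10^7 cells/mL and spot 5 μL on 2% agar.
4. When slugs appear, at about 15–24 hours, cut out the agar. Invert it onto a coverslip carrying one or two 50 μm spacer rings filled with liquid paraffin.
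5. Using 488 nm excitation and a 525/50 filter, record growing cells and about ten whole slugs per line at fixed settings. Subtract the untransformed background.

**If only scattered cells glow in an mNeonGreen line,** compare Achilles in the same vector before interpreting the pattern as patchy promoter activity.

**If the control is bright but pspA-Achilles slugs are dark,** examine the promoter fragment and the reporter plasmid.

**If every line is dim,** examine the promoters, plasmid backbone and optics.

**If the reporter is bright across the expected rear region,** keep it and use those images to draw the boundary.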